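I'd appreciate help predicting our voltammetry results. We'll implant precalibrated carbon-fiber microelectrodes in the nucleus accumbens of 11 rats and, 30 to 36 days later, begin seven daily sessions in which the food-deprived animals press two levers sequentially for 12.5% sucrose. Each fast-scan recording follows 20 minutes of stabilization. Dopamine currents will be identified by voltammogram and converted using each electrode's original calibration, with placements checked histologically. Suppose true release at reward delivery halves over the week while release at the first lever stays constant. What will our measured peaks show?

The measured peak is the true dopamine transient multiplied by the electrode's present sensitivity relative to its original calibration, so I need to consider whether that factor changes during the week. Fouling, tissue encapsulation or reference drift could make signals fade and mimic an effect of training. To produce a halving unaided, though, sensitivity would have to fall by about 11% between successive sessions, consistently across rats. These electrodes will already have been implanted for a month, by which time the initial protein adsorption and acute tissue response have largely settled. Fine carbon fibers provoke little scarring and can record dopamine for months, and seven sessions impose modest wear. An individual electrode may fail, but a shared decline that steep seems unlikely. The stabilization period handles most of the drift when scanning begins, and the voltammograms would reveal a substantial reference shift.

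I also see a useful check within the experiment. Both events are recorded by the same electrode in the same session, so a general loss of sensitivity would shrink both peaks together. It could not halve the reward peak while sparing the first-lever peak.

Then I wonder about using a calibration made before implantation. Sensitivity in tissue may well be lower than it was in buffer, making the absolute concentrations approximate. However, a roughly constant error for each electrode cancels when I compare its last session with its first.

I expect the measured reward-delivery peaks to fall to about half their initial size over the week, while the first-lever peaks stay approximately constant. The ratio of reward peak to first-lever peak should also roughly halve within each rat. I would trust those relative changes more than the exact nanomolar values.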